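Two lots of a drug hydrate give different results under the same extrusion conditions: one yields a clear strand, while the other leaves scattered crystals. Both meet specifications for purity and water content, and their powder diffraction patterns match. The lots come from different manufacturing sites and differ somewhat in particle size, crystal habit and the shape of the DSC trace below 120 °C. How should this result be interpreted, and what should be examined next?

The lots probably dehydrate differently. Matching patterns and water contents establish the same starting form, but size, habit and defects affect whether it becomes a readily dissolved amorphous solid or a persistent anhydrate on heating. Alternatively, coarse particles may simply be dissolving incompletely.

1. Identify the strand's crystals by Raman microscopy or XRD. Fine, newly grown anhydrate suggests recrystallization, while large remnants suggest incomplete dissolution.
2. Compare the lots by TGA, hot-stage microscopy and DSC in open and sealed pans, looking for crystallization after water loss. Lost birefringence followed by an exotherm suggests a briefly amorphous stage.
3. Extrude matched sieve fractions. If the difference disappears, control particle size. Otherwise, investigate each site's crystallization and drying, including trace anhydrate seeds.

For recrystallization, knead earlier or melt the polymer upstream, cool it below the recrystallization temperature and feed the hydrate just before a kneading block. This can catch the drug while amorphous, unless that lot converts directly to crystalline anhydrate. For remnants, mill the drug or mix longer. Add whichever test distinguishes the lots to the specification.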